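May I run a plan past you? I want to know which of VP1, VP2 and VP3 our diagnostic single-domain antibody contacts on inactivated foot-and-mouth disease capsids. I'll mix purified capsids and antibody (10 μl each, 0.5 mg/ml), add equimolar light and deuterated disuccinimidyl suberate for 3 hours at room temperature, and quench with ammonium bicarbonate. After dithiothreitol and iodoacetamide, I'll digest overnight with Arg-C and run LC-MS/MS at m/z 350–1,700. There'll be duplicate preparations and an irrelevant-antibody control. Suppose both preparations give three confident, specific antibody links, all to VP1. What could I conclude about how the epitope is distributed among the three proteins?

Three reproducible links, with the isotope doublets and a clean irrelevant-antibody control, would convince me that the antibody sits close to VP1. The harder question is what silence from VP2 and VP3 means. Would you have seen a link there if one had formed?

Arg-C cuts essentially only after arginine, so arginine-poor stretches give long peptides. Join one to an antibody peptide and you can easily exceed roughly 7 kDa, which needs at least five charges to fall below m/z 1,700. Such species tend to be recovered and fragmented poorly. Whole regions could therefore be invisible, and unevenly so across the three proteins. Duplicates won't help, because both have the same blind spots. The linker also needs suitably placed amines, mainly lysines, so a real contact may never be linked at all.

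That matters here because the three proteins are closely packed on the capsid surface, and one footprint can readily span two. The linker also bridges alpha carbons up to roughly 25–30 Å apart, so a linked residue needn't be a contact.

I'd map your observed coverage onto the structure, repeat with trypsin or chymotrypsin, and use cryo-EM if you need the actual footprint. For now, you could conclude that the antibody binds on or near the linked part of VP1, but you couldn't say that the epitope is confined to VP1, or even mostly on it.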